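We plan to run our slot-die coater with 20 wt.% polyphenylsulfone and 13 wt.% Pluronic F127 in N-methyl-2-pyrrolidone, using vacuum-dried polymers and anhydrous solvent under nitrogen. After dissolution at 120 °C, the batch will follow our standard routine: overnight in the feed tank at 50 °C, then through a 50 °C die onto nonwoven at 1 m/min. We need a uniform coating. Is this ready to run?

Moisture is the usual fear with these solutions, but your drying and nitrogen cover that.

I'd question the heated feed path. Warm equipment suits liquids that stay mixed when hot. For a blend whose components part company as temperature rises, it maintains two phases and gives them time to settle.

Your formulation is such a blend, with no single-phase window between 20 °C and the solvent's boiling point. The tank will hold cloudy liquid, and any layering could make composition drift along the roll, which you might mistake for a coater fault.

Change the routine before running. Finish dissolving and degassing, remix any layers, and chill the sealed batch to about −16 °C, trying overnight first. Bring it back only to 20–25 °C. This gives a clear, metastable liquid that separates slowly enough for hand casting. Leave the tank, line and die heaters off, and check that the pump can handle the higher viscosity.

Whether the clarity survives pumping and a long run is unknown. Pass a small portion through the unheated die, and check that it stays transparent for your intended run time before committing the roll.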